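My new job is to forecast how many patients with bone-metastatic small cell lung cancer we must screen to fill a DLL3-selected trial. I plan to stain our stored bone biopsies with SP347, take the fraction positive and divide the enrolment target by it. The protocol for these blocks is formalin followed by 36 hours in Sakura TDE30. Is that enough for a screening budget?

That fraction could mislead me in either direction. In cell blocks, so long in TDE30 weakens real DLL3 staining and, going by one unquantified cell line, can create false membranous staining. Bone may or may not behave alike. I will halve formalin-fixed negative and low-positive tissue, give one half of each our 36 hours, and stain everything alongside a negative reagent control. For future long decalcification I will request Kristensen solution, which causes no detectable loss in cell blocks. Unless both controls are unchanged, I will hold membranous-only, weak and negative results and budget from undecalcified tumour.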